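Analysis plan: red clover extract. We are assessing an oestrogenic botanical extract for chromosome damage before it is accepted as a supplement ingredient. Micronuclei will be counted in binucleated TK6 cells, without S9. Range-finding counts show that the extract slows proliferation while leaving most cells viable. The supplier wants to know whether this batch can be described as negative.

Alongside 4-hour and 23-hour treatments, we will expose cultures for 48 hours. Every treatment will end with washout and 23 hours in cytochalasin B (4.5 µg/mL), with matched controls and its own top concentration near 50% relative population doubling. A negative verdict requires three valid, negative arms.

One day of treatment can miss oestradiol despite adequate toxicity and recovery, possibly because slowed cells must divide while still exposed. Extending this to an extract is a precaution based on limited evidence, so we will report each duration separately.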